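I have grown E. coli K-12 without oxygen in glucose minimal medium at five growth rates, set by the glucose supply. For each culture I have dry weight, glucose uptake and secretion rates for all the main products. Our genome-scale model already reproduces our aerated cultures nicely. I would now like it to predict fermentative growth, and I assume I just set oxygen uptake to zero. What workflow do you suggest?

Replace the ATP maintenance parameters before predicting anything. Fitted maintenance absorbs whatever ATP the model believes the cell makes. Its growth-associated and non-growth-associated parts total about 70 mmol/gDW/h in fast aerobic growth, whereas fermenting cells need about 20, with little dependence on growth rate. Keeping your present values could underpredict growth by a third to a half at high glucose uptake.

1. For each culture, shut off oxygen and fix growth and succinate secretion at the measured rates.
2. Zero the old growth-associated maintenance, then find the total maintenance flux at which minimum glucose uptake matches your measurement.
3. Fit a line through the five totals against growth rate, leaving both slope and intercept free. A slope near zero is acceptable.
4. Enter the intercept as the maintenance reaction's lower bound and the slope in the biomass reaction. Change ATP, water, ADP, phosphate and protons together, and retain ATP used as a building block.

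Keep acetate, ethanol and formate out of the fitting. Results from other labs are mixed, and predicting those three rates will show whether this holds for your cultures.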